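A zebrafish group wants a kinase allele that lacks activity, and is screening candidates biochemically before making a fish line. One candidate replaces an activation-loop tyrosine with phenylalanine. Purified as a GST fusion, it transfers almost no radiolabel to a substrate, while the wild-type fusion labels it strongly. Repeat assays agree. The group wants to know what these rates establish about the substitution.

At equal molar enzyme and within the linear range, model each rate as background, b, plus native activity multiplied by a tag effect:

Wild type gives W = b + kt.

The mutant gives M = b + kru.

A kinase-dead control gives D = b.

Here k is native wild-type activity, r is the fraction the mutant retains, and t and u are the tag's effects on each protein. Therefore (M − D)/(W − D) = r(u/t).

The usual reading assumes u = t. However, a partner may stabilize or impair a marginal mutant while barely affecting wild type. Replicates and different detection chemistry leave u/t untouched, so the tag itself must change.

Prepare all three proteins with GST and MBP in parallel, remove the tag from part of each, and calculate the ratio for autophosphorylation and substrate phosphorylation in every format. Cleaved protein may retain folding differences from expression.

Consistently near-zero ratios support inactivity in vitro. Disagreement beyond the variation between independent preparations indicates construct dependence. How often that occurs is unknown, and neither tag is automatically the truthful one.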